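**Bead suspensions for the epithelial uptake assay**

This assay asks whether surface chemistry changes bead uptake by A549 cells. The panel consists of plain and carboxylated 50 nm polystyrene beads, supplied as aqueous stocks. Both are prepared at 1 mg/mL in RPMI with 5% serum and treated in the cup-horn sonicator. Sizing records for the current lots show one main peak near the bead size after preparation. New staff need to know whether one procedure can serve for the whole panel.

Use the same sonication procedure for both types. A shared procedure becomes a concern with aminated beads, which sonication can aggregate in serum-containing medium even when vortexing would leave them mostly single. This panel contains only plain and carboxylated beads, and the records show that both disperse properly.

1. Check each stock in water by dynamic light scattering. A polydispersity index (PDI) below about 0.08, with a peak at the expected size, indicates that it has kept well in storage.
2. Dilute to 1 mg/mL in RPMI with 5% serum. Draw the medium from one bottle so that both surfaces meet the same proteins, and reserve some as a blank.
3. Sonicate in the cup horn for two minutes at 30 W, cycling 20 seconds on and 20 seconds off. These settings suit both surfaces under these conditions.
4. Read both suspensions and the blank straight away. Accept one main peak near the bead size and a PDI of roughly 0.2 or lower. The blank helps you recognize signal from serum, while matching dispersions keep clustering from being mistaken for an effect of surface chemistry.
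5. When qualifying a lot, inspect it by electron microscopy. Most beads should be single, with occasional pairs or triplets. Imaging is useful because light scattering greatly overweights rare clusters.
6. Dose the cells, and hold cell-free portions at 37°C for the full exposure. Measure these at the end to document the state of the suspensions. Both types should normally remain well dispersed over a day.
7. Record the lots, settings and size distributions. Support for this recipe covers a limited range of conditions, so after a change of supplier, size, surface or medium, compare vortexed and sonicated portions before adopting it. For the present panel, carry on with the routine above.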